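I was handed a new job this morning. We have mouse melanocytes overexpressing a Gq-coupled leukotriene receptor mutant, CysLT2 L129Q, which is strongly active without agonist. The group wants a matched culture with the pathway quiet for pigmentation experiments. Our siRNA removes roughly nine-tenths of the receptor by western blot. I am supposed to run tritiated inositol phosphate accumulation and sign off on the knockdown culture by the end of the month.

What catches my eye is that this receptor is both highly active and overexpressed. A small fraction of it might keep G protein or phospholipase C nearly saturated, leaving the rest as a reserve. I cannot assume that a tenth of the protein means a tenth of the activity. For US28, another strongly constitutive Gq-coupled receptor, the planning figure is about half the signal after a tenfold reduction. That would hardly be a quiet culture.

The evidence behind that figure is narrow, and the mechanism is unproven, so I need a curve for these melanocytes.

1. I will titrate the siRNA widely, adding doses wherever protein drops sharply, and measure protein and signaling in sister wells.
2. I will blot serial lysate dilutions at several exposures to obtain the remaining protein fraction, R, and my detection limit. This measures total receptor, which may differ from surface receptor.
3. I will divide inositol phosphate counts by total incorporated label.
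4. I will take background from melanocytes lacking the receptor. My deepest knockdown cannot serve, since protein I cannot see may still signal strongly.
5. I will calculate S = (knockdown − background)/(control siRNA − background) and plot it against R.
6. I will try S = R(1 + K)/(R + K), where K is the relative expression supporting half the plateau. I can start at 0.1, but I must fit it and check the lowest points.

I also want a coupling-defective receptor control, which should sit at background, and a lithium chloride time course to reveal whether substrate depletion is flattening my highest readings.

If the response proves proportional, the siRNA may be adequate. If plenty of activity survives, I will not conclude that the receptor is unimportant. Either way, if the group needs no signaling from this receptor, I will recommend knocking it out.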